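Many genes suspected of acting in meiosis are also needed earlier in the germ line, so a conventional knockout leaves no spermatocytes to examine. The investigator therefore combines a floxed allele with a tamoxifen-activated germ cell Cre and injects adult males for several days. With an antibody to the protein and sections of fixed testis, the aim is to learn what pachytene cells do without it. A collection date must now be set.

Plan to collect within days. Waiting weeks for spermatogonial divisions to dilute the protein seems prudent, but spermatocytes can lose even an abundant protein without dividing. If they then die while deficient precursors arrest, the remaining cells are increasingly those that escaped deletion. Late tissue understates both depletion and phenotype.

Run a pilot at 0, 2, 4, 6 and 8 days after the last injection, including tamoxifen-treated controls. On sections staged with peanut agglutinin, count cells positive for both SYCP3 and H1t per tubule, and co-stain for the protein. For each day, calculate:

Usable yield = target cells per tubule × protein-negative fraction.

Choose the earliest day on which most target cells are negative and their number is still close to the control value. Holding out for complete depletion may leave almost nothing to study. Confirm protein loss in each experimental animal.

After five daily injections with Ddx4-CreERT2, day 2 is a sensible guess, although it rests on a single gene. If counts stay level while depletion improves, extend the pilot.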